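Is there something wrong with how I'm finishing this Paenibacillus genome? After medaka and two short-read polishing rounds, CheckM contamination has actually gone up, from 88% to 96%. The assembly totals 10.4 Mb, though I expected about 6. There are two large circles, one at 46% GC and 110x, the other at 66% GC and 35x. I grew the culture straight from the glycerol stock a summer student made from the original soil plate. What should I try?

Your culture almost certainly contains two organisms. The 46% GC circle fits Paenibacillus, while the 66% circle at lower depth is another bacterium's chromosome. Polishing probably raised the score by repairing frameshifts, letting CheckM recognize more duplicate markers.

Separate the circles and run CheckM and GTDB-Tk on each. If the Paenibacillus is around 6 Mb, over 95% complete and under 5% contaminated, you probably needn't resequence. Assign any small contigs provisionally by GC, depth and BLAST hits.

The stock is the likely source, so streak it out, purify single colonies through three rounds, and confirm by 16S sequencing before freezing a replacement. If the companion persists, heat a sporulated culture at 80°C for ten minutes and replate to select for Paenibacillus spores.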